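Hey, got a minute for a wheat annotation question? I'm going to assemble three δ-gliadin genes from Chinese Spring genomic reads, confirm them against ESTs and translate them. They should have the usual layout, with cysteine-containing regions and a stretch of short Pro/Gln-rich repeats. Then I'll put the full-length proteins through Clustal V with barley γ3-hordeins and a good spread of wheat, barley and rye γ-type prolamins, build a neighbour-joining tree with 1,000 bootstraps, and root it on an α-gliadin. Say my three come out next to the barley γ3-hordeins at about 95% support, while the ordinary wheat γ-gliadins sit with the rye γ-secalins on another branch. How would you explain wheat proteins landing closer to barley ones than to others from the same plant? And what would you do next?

The thing to remember is that this is a tree of a gene family whose duplications can predate the species. Wheat and barley copies of one ancient lineage will be closer to each other than either is to a different lineage in the same plant.

I did wonder about the Pro/Gln repeats, since they expand quickly and align ambiguously, and bootstrapping won't expose a consistently wrong alignment. To create your grouping, though, they would have to override the substantial cysteine-containing regions and pull all three proteins specifically towards γ3-hordeins despite broad sampling. That seems unlikely, especially with the ordinary γ-gliadins joining γ-secalins as expected. A chimeric assembly is also a poor explanation given EST confirmation.

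So I'd read your δ-gliadins as the wheat orthologues of the γ3-hordeins, a lineage that separated from ordinary γ-gliadins before wheat and barley diverged. You don't need introgression or horizontal transfer. Next, I'd compare cysteine positions and other shared features of the nonrepetitive regions, and run a quick maximum-likelihood tree without the repeats, expecting the group to hold. Then map the genes to the group 1 chromosomes and compare their neighbours with barley's, which would test orthology and show whether your three are A, B and D homoeologues.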